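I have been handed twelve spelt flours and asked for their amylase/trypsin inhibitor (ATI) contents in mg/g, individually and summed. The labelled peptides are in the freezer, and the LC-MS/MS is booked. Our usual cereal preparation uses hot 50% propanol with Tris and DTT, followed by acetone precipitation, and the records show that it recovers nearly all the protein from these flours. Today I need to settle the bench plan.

Each peak I measure comes from protein that left the flour, survived cleanup and was digested. My labelled peptides correct ion suppression, but none of those losses. ATIs are salt-soluble and only a few percent of flour protein, so our excellent bulk yield tells me little about them.

In wheat flour, mild ammonium bicarbonate tends to give more summed ATI than our usual preparation, which under-recovers 0.19, 0.53 and the amylase/subtilisin inhibitor WASI. I should expect no compensating gain in CM types.

I will therefore extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. After vacuum-drying the pooled supernatants, I will redissolve them in equal volumes of Tris (pH 8.5) and 1-propanol, add standards, reduce, alkylate, dry and digest overnight with trypsin. Nanomoles in the whole extract times kDa, divided by milligrams of flour, gives mg/g.

Laboratories disagree on this ranking, and spelt may differ. I will first prepare three flours both ways in replicate and compare each inhibitor.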